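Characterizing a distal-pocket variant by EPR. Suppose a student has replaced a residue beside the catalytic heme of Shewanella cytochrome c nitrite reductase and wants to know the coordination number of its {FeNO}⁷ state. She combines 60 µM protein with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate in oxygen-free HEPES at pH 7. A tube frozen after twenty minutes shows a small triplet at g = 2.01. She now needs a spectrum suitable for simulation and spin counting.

More scans would reduce the noise, but would still describe only a minority of her protein. Such variants can lose NO and use up their reductant replacing it, so even patient incubation may leave half to two thirds of the sites unfilled. Excess free NO drives rebinding and can bring occupancy close to full.

She should let reduction proceed for 30 minutes, set aside a frozen comparison, and add about 30 equivalents of the NO donor DEANO (1.8 mM final). The 20 mM stock is kept anaerobic at pH 11 or above. After 60 more minutes under a cap, the sample is frozen anaerobically.

The long wait matters because an unfavorable reduction is apparently drawn forward by slow release of the proximal ligand. The timing is only a starting point, which she can check by following the heme absorbance to a plateau in a dilute rehearsal.

Double integration against Cu-EDTA, unsaturated and near 100 K, then gives occupancy. A stronger triplet with a broad feature near g = 2.07 indicates a five-coordinate nitrosyl, though not necessarily a catalytic intermediate.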